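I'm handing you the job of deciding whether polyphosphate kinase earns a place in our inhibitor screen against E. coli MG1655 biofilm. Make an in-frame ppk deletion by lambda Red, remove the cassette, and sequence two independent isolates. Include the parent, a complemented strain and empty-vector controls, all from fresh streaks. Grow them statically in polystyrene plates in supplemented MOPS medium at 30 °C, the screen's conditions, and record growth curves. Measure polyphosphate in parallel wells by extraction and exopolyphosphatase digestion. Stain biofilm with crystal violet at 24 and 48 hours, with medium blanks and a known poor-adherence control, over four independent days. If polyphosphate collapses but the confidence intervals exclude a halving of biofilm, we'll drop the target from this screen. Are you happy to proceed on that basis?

A cell settling into a static well starts with ample nutrients, then meets falling oxygen and eventually stationary phase. E. coli stores little polyphosphate during comfortable growth and accumulates it mainly under stress, so the parent might contain too little for a collapse to be visible. However, polyphosphate is measured in parallel wells, and the decision requires a demonstrated fall. A parent near the detection limit would leave that condition unmet instead of producing a false rejection. Handling during harvest could shift the parent's pool, but it could hardly restore substantial synthesis in a cell lacking the kinase.

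The mutant also lives without the enzyme for many generations before the assay, so it could adapt or acquire suppressors that conceal a defect. Fresh streaks and two independent isolates make a chance suppressor an unlikely explanation. Physiological compensation remains possible, but an inhibitor present throughout a two-day incubation would allow considerable adjustment too. Deletion is therefore a reasonable model of sustained, complete inhibition. Disturbance of the downstream ppx gene is limited by the in-frame design and cassette removal, while complementation tests whether any phenotype belongs to ppk.

At staining, the cells experience rinsing, and only firmly attached material remains. MG1655 can form modest biofilms, which might compress differences, but the blanks and poor-adherence control will show whether the assay has useful range. Growth curves help separate slow growth from poor attachment, and two time points help distinguish delay from lasting loss. Crystal violet would miss changes in antibiotic tolerance, and other media might reveal a stronger dependence. Neither undermines a decision confined to biomass under this screen's conditions, and noisy data would simply fail to exclude a halving.

I am fairly confident that the remaining risk of wrongly discarding the target is small, and would proceed as planned. If polyphosphate collapses and the intervals exclude a halving of biofilm, dropping the kinase from this screen is justified.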